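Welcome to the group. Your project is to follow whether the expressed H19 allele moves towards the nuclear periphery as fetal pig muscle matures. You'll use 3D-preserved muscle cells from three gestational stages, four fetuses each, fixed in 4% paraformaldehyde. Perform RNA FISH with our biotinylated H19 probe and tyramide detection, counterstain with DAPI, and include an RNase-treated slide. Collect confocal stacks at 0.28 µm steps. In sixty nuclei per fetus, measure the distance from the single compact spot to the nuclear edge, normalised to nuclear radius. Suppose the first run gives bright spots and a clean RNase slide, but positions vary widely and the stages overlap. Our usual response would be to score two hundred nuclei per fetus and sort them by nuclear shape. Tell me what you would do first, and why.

Scoring more nuclei would help if sampling noise were hiding a shift. However, it would only sharpen each fetus's mean, leaving four animals per stage and any differences between them. Shape could matter, since normalising to a radius suits elongated nuclei poorly, but that can be examined later in the existing stacks. The 0.28 µm step is small relative to a nucleus several micrometres across and is unlikely to explain wide scatter. Endogenous biotin, peroxidase activity and hybridisation to DNA are also poor explanations, because their signals should survive RNase.

The clean slide, though, establishes only that the signal depends on RNA. The project concerns the position of a gene, and nothing yet shows that the spot sits on it. A single focus is what an imprinted gene should give, which makes the identification plausible. But H19 is abundant in fetal muscle, its mature transcript leaves the locus, and tyramide can turn a local accumulation of RNA into a bright, compact deposit. If some spots are released RNA, their positions could scatter regardless of where the allele lies. Two hundred nuclei per fetus would then give a precise measurement of the wrong object, and sorting by shape would not reveal it.

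The first step should therefore be sequential RNA and DNA FISH on about thirty nuclei from one fetus per stage, using a genomic probe for the H19 region in a second colour. The deposited tyramide is covalently bound and should withstand denaturation. The test is whether each RNA spot adjoins one of the two DNA signals, compared across stages.

Consistent coincidence would validate the marker and justify further scoring, with the overlap possibly reflecting a real absence of movement. Frequent separation would mean locating the allele by DNA FISH, with an intronic probe to identify the active copy. Mislocalisation is only a risk at present, but the case for this check before expanding the count is strong.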